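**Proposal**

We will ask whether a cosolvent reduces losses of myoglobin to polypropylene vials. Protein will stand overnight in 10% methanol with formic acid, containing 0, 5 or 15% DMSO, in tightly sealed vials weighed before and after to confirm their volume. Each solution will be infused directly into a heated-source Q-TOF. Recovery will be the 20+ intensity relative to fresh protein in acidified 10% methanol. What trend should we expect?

**Review**

Evaporation is the obvious threat to an overnight recovery test, but sealing and weighing cover it.

My concern is that the treatment also reaches the detector. A solvent added to change how much protein remains can change which ions that protein forms, and a single peak cannot separate the two effects. I would expect apparent recovery to fall at 15%, possibly even if real recovery improves. You could conclude that the cosolvent drives protein onto the walls.

The reason is that DMSO at about 5–15% can shift acid-unfolded myoglobin to lower charge, by two or three at your highest level. Being slow to evaporate does not make it a dependable supercharger. The shift is probably due to compaction, and it hasn't appeared consistently across labs, so please test for it.

Prepare a fresh standard at each DMSO concentration and record its full envelope with the final source settings. Choose the strongest adjacent states separately for each solvent, looking around 17+ at 15%. Then calculate recovery against the fresh standard of the same composition, using the same states for both.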